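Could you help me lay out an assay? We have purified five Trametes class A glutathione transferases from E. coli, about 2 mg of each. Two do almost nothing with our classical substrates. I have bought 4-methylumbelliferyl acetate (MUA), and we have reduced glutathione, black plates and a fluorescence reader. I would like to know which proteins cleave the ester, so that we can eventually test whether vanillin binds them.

Most people would first add glutathione to every test well and regard its omission as the negative control. However, these proteins can cleave MUA slowly without it, and adding it may stimulate one isoform while silencing another. Plan on two independent tests.

1. Set up all five in 200 µL of 30 mM Tris-HCl, pH 8.0, with 200 µM MUA, both with and without 5 mM glutathione.
2. Use 2 µM protein. Unaided turnovers take minutes to tens of minutes, so nanomolar amounts could appear dead.
3. Prepare a protein-free blank for each mixture, because glutathione attacks the ester too.
4. Record every minute for an hour, exciting at 355 nm and detecting at 460 nm.
5. Accept any protein that clearly outruns its blank in either mixture. Confirm that product exceeds the protein concentration and that a mock purification is inactive.
6. Fit kcat and Km in both mixtures over 10–800 µM MUA, since increases in both can cancel.
7. Test vanillin as an inhibitor of the glutathione-free reaction, checking product standards for quenching.

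Your two sluggish proteins may serve well for that final step.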